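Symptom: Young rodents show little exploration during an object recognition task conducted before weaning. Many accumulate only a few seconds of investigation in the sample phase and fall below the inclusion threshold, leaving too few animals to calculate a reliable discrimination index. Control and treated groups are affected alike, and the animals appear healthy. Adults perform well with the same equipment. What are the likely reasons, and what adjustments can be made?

Most likely the task is too adult for them. Preweaning animals often freeze or hug the wall when alone in a large, unfamiliar arena, and sustained object investigation is only just emerging. Similar failure in both groups points to age and procedure.

Use a smaller arena, about 20 to 25 cm across for mice or 30 to 40 cm for rats, with dim light, a warm floor and evenly scattered home bedding. Give two or three five-minute habituation sessions, the first with littermates, and keep separation brief. Choose small, textured objects at nose height, checked for equal appeal. Test at least a few days after eye opening, ideally at P18 or later.

Videos should show which change matters. Immobility suggests fear or cold, whereas active pups that ignore the objects need better objects or more maturity.

Adult inclusion thresholds may also be too strict. Let the sample phase run until about 10 to 20 seconds of investigation accumulate, capped at ten minutes, and fix the criterion after a pilot. Start with a delay of around five minutes, since young animals forget quickly, and report exclusions by group.

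If exploration remains low, use odour habituation and dishabituation, or wait until a few days after weaning if object memory itself is the question.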